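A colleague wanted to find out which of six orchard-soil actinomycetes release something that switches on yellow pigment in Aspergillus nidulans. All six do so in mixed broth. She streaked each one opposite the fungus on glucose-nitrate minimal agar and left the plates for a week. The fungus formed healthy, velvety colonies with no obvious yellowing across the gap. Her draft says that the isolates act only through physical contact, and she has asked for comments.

These plates cannot support that conclusion, and the velvety growth is the reason. Minimal medium feeds a fungus well enough to build a thick mat, in which a response to a diffusing signal may hardly show. The likely explanation is that a limited supply of inducer is shared among too many cells.

She should repeat the screen with food confined to two small plugs, so that the fungus spreads thinly toward its partner. The bulk agar should contain only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, with no carbon or nitrogen source added.

In each plate she should punch two 15 mm wells, varying the gap between plates. The fungal well takes minimal agar with 1% glucose, 10 mM nitrate and required supplements. The bacterial well takes M79 agar at pH 7.2, made with 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre. Each receives 1 µL of spores, at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the actinomycete.

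Over about a week at 30°C, she should watch for yellowing that precedes contact and is limited to the side facing the bacterium. The fungus plated alone must stay uncoloured, which excludes starvation as the cause. A faint response calls for still sparser growth before any isolate is dismissed.

Promising isolates should be retested inside dialysis tubing to exclude unseen hyphal contact, although the colour will be paler. She should then extract a grid of 1 cm squares, each in 3 mL of acetonitrile, acetic acid and water (79:1:20), and check that absorbance at 400 nm tracks orsellinic and lecanoric acid by LC-MS.

Support for this design is limited to one pairing, so any remaining negatives should be reported as "no induction detected".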